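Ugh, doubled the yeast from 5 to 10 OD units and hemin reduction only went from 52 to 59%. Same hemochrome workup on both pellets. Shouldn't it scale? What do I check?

Not necessarily. You're measuring the ferrous fraction of the heme in the pellet, so twice the cells can bind and reduce twice as much with little change in percentage. An endpoint also includes any time-zero signal. I'd check these in order:

1. Calculate nanomoles from your existing scans. Get total heme from A557 after dithionite (about 34 per mM per cm) and extract volume, then multiply by the fraction reduced. If that roughly doubled, it is scaling.
2. If it didn't, you may have reached a plateau because aggregated hemin is poorly accessible. Use fresh hemin with 2.5, 5 and 10 OD units, sample at 0, 15, 30 and 90 minutes, and compare initial slopes.
3. Rescan a sealed extract after five minutes, before adding dithionite. A falling peak means oxygen, so degas longer and check the caps. A rising peak suggests leaked cell reductants, especially if 40% pyridine touched the pellet. Extract with 10% in 0.2 M NaOH for one to two minutes, spin, then bring the supernatant to 20%.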